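At first glance, I would have concluded that recorded grid cells, the brain's position-coding neurons, show a clearer doughnut-shaped activity pattern than simple simulations do. But that holds when the most active moments are analysed. Random moments favour the simulations, probably because high activity marks reliable signal in one and noise in the other.

My other reading concerned cutting lipid A from bacterial surface molecules. An acid treatment adequate for several strains can leave another mostly uncut, possibly owing to different sugars, so its spectrum may be unrepresentative. Both results partly measure how well the procedure fits the subject.

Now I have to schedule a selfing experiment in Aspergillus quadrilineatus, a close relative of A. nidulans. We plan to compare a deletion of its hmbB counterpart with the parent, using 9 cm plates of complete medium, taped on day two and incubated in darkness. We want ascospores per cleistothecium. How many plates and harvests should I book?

Here too, one inherited procedure will judge subjects that may have different optima. Taping corresponds to the selection rule or the acid, and the mutant may be the one it disadvantages. Extra replicates would then only make a false finding of sterility more convincing.

In A. nidulans, hmbB deletions form tiny, almost barren cleistothecia under tape and on ordinary unsealed plates, but some full-sized ones on deep, unsealed agar. They seem to want partial oxygen restriction, so I can't just escalate as I would with acid. For my species this is only a suspicion, which the schedule must test.

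I'll book three conditions: taped, ordinary unsealed, and unsealed with 40–45 mL of agar. Harvests will fall at two, four and six weeks, since the A. nidulans mutant fills slowly while its spores lose viability. Two strains in triplicate makes 54 plates. At each harvest I'll count the perimeter bodies separately, as any large ones should be there, and plate spores for viability.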